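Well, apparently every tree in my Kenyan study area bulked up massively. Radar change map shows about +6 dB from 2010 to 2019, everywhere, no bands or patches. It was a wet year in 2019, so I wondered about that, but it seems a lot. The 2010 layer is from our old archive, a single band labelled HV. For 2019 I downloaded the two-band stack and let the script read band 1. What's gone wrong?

You have almost certainly compared 2019 HH with 2010 HV. Dual polarisation stacks normally put HH in band 1 and HV in band 2, and HH is typically around 5 to 8 dB brighter over woodland. A wet year might add a decibel or two, but the effect would vary with cover and acquisition date, whereas yours is a fourfold increase in power everywhere.

Check the band descriptions with gdalinfo or in QGIS, then compare both 2019 bands with the 2010 layer over a patch of undisturbed woodland. Assuming these are ALOS L-band data, expect HV at roughly minus 12 to minus 18 dB and HH at roughly minus 7 to minus 11 dB. If the bands are unnamed, the darker one is HV. Rerun with that band, and the difference over stable woodland should fall to within about 1 dB of zero. Don't just subtract 6 dB, because HH and HV respond differently to vegetation and soil.

If band 1 really is HV, look at how the two layers were scaled. For JAXA mosaics, gamma nought in dB is 20 times log10(DN), minus 83, and a factor of two in DN gives almost exactly 6 dB. The archived layer may have been rescaled by someone along the way, so the quickest fallback is to download 2010 afresh from the same release as 2019 and run both through identical code. That is worth doing anyway, as the mosaics have been reprocessed over the years.

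Once this is fixed, any small remaining offset could well reflect the wet year or the switch from ALOS to ALOS-2. Look at the acquisition dates and compare with 2017 or 2018 before calling it growth. It is also worth making the script select bands by name and warn you whenever the median change exceeds about 2 dB.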